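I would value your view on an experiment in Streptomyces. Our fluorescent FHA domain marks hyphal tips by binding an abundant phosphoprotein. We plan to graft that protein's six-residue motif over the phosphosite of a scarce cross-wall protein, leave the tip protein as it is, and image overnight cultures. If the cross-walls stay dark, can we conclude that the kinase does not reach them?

You would be treating a transplanted sequence as sufficient for binding, so that no binding must mean no modification. Yet a graft leaves behind the rest of its donor and does not inherit the donor's numbers. Either loss could keep a properly modified recipient from attracting anything.

Your cross-wall protein might lack a supporting surface, and it must compete with a plentiful tip protein. You could then declare the kinase absent where it is active. I would only suspect this in Streptomyces, since the evidence comes from one pair of streptococcal proteins.

A phosphorylated motif does not guarantee FHA recruitment in cells, so measure the chimera's phosphorylation directly. If it is phosphorylated, repeat the imaging with the tip protein's threonine changed to alanine, provided that the hyphae tolerate it. Removing the competitor may still reveal nothing. Test whether domains with other peptide preferences also favour the tip protein, which would point towards availability. Finally, model both whole substrates with your domain and mutate any outside contact unique to the tip protein, on each partner and on both. Reduced tip signal, with normal phosphorylation and soluble sensor levels, would support a surface that your graft omits.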